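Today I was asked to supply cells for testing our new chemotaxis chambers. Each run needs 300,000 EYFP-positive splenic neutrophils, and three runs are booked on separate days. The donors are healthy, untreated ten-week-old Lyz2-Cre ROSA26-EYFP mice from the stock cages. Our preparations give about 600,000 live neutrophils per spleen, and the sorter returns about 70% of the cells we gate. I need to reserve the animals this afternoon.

The main thing is to choose a labeled fraction that fits the tissue and the state of the donor. For healthy spleen, the usual figure is 60–80% of neutrophils, so I will use 0.7.

I would distrust that figure if I were sorting from tumors. In mammary tumors, this reporter can mark as few as a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, even with two Cre alleles, while lung neutrophils do better and alveolar macrophages are nearly all marked. Labs differ on that drop, so it would call for a pilot in the tumor itself. My donors have no tumors, though, and healthy spleen is exactly what the standard figure describes. Using the tumor value would only waste mice.

First, I calculate the yield as live neutrophils × labeled fraction × sort recovery. That is 600,000 × 0.7 × 0.7 = 294,000 cells per spleen.

Second, I divide the 300,000 cells needed by that yield. The answer is just over one, which rounds up to two mice per run. At the low end of the normal range, a fraction of 0.6 gives 252,000 per spleen, so two still leave a comfortable margin.

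Third, I multiply by three runs, which makes six donors. Neutrophils do not keep, so each pair will be harvested on the morning of its run.

Fourth, I sort as we always do. I will gate live single cells, select CD11b+ Ly6G+ neutrophils, and collect those above the EYFP background of spare Cre-negative splenocytes. The first sort will show me the actual labeled fraction at no extra cost, and I will note it for future bookings.

Nothing here calls for a separate pilot, a lung panel or recombination assays. I am reserving six mice.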